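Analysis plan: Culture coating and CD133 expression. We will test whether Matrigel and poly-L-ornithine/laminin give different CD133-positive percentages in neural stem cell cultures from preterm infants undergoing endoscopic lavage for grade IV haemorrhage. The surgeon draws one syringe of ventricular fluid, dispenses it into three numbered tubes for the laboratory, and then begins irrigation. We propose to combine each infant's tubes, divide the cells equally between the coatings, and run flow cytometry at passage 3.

The tubes will be combined as proposed. Pooling is a concern when some containers hold lavage fluid, which yields cultures much poorer in CD133-positive cells than undiluted haemorrhagic cerebrospinal fluid does. Here all three tubes come from one syringe filled before irrigation, so they contain the same material and tube number needs no place in the analysis. For each infant, we will subtract the percentage on poly-L-ornithine/laminin from that on Matrigel, then report the mean paired difference with its 95% confidence interval.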